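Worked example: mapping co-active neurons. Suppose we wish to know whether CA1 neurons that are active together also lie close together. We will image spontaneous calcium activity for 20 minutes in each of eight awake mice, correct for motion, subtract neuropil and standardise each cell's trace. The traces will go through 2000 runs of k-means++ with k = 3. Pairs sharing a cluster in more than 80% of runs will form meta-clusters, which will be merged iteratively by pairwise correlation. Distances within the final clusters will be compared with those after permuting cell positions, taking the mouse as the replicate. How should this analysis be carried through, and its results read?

Might choosing k = 3 dictate the groups? It influences their coarseness, but cells must cluster together in over 1600 runs, and merging then follows their measured correlations, so the final number need not be three. Clustering also never sees position, so this setting cannot manufacture spatial closeness.

For each mouse, calculate the mean within-cluster distance, then permute positions among the recorded cells thousands of times, keeping memberships fixed. Divide the observed distance by the permuted mean, and test the eight ratios against one. Ratios consistently below one mean that co-active neurons lie closer together than chance predicts. Ratios near one mean that no spatial grouping is detectable within the imaged field.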